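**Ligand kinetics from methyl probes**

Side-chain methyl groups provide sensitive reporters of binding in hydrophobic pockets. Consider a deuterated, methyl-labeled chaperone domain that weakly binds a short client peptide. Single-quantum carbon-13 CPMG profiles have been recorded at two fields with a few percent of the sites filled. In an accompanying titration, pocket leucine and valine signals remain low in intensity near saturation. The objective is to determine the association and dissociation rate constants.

Persistently weak signals suggest exchange within the complex, which can raise bound-state R2 far beyond the effect of added mass. This applies to methyl carbons as it does to amides. A conventional fit, with one R2 for both states, compensates by reducing the bound fraction, pB. The resulting Kd may be about ten times too high even though the residuals and |Δω| values look right. The remedy is to determine pB independently and release the bound R2.

1. Establish whether the weak signals are broader than residual free-bound exchange predicts. Sharpening on warming supports an exchange origin.

2. Obtain Kd from fast-exchanging methyl peaks or complete lineshape analysis. Match the temperature, buffer and solvent deuteration to the dispersion sample.

3. Fix pB = [S − √(S² − 4PL)]/(2P), where P and L are the total site and peptide concentrations and S = P + L + Kd.

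4. Fit the Bloch-McConnell equations to both fields together. Optimize free and bound R2 for each methyl and field, one |Δω| in ppm per methyl, and a global kex.

5. Evaluate koff = (1 − pB)kex and kon = koff/Kd. Propagate the uncertainties in Kd, P and L by refitting.

6. Perform the conventional fit for comparison, converting its population to Kd = (1 − pB)(L/pB − P). Report koff from both models, because the conventional kex is predicted to absorb the R2 difference.

An acceptable constrained fit describes the data at least as well, preserves agreement with the titration shifts, and locates high bound R2 values at the weak methyls. Any improvement in χ² is usually small, and agreement with the titration Kd holds by construction.

The tenfold figure has a narrow experimental basis, so the gap between the conventional and titration Kd values is the better guide for a given protein. Bound R2 is an effective parameter that also absorbs concentration errors. Resolving the underlying conformations requires further data and at least three states.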